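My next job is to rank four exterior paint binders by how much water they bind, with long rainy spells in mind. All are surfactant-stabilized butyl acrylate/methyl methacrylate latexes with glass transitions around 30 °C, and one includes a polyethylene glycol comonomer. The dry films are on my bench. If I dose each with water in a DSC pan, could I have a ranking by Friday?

That would shortchange them unevenly. Absorption takes days, and prompt scans fall roughly 15–50% below week-soaked bound water values, depending on formulation, with the −45 °C peak absent.

I'll weigh pieces dry, immerse them for a week, reweigh, and cool to −60 °C at 5 °C/min. Bound water is the weight gained minus the free water freezing near −20 °C. The glycol film may still be absorbing, so I'll weigh companions daily before calling anything equilibrium. I'll deliver the ranking next week, labelled with its soak time.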